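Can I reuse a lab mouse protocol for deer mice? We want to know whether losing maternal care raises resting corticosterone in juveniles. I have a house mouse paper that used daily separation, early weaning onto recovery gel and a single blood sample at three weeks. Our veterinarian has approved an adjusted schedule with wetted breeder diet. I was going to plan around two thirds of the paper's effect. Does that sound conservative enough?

Run a pilot on your own diet and set the paper's effect size aside. In laboratory mice, the food can determine whether there is a rise. Early-weaned pups given wet complete chow stay close to controls in weight and corticosterone. Those given only low-protein, vitamin-free gel end up smaller with higher levels, plausibly because they are malnourished. Your true difference could be near zero, which taking two thirds does not cover.

That evidence comes from one strain at three weeks, so you will have to check it in deer mice. Compare several normally reared litters with several separated litters on the wetted diet, recording weights too. Then calculate litters per group as roughly 16 × (SD/difference)², using the SD of litter means, for 80% power at two-sided α = 0.05.

If the difference is tiny, consider behavior or stress reactivity. I would keep the complete diet, since deficient gel would mix nutritional stress into your question about care. To isolate daily separation, also include unseparated pups weaned early onto the same food.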